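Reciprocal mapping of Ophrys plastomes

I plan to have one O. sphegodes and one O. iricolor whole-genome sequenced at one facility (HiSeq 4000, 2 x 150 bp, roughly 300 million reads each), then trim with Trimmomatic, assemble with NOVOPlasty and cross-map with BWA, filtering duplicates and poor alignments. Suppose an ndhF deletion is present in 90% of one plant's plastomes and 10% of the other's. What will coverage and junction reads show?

The HiSeq 4000 can swap indexes between pooled libraries, making one plant's reads appear in the other. However, this typically affects roughly 0.1–2% of reads, too few to obscure a 10% variant given comparable plastid content. Plastome depth will probably reach thousands-fold, so both forms should be clear.

Against the intact assembly, coverage across the deleted segment will fall to about 10% of neighbouring single-copy depth in the mostly deleted plant and 90% in the other. Deletion-junction reads will make up roughly 90% and 10% of informative reads, respectively. Against the deleted assembly, intact molecules will produce clipped reads at the breakpoint in the complementary proportions, so count these before filtering.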